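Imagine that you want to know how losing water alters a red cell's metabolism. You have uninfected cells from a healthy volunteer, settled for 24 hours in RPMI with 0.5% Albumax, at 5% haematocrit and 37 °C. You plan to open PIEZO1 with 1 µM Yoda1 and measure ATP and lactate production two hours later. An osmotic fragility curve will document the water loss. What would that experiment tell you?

It would tell you about cells that haven't yet detectably dehydrated. Yes, calcium climbs within minutes, and yes, the cells change shape. But in this medium the fragility curves sit on top of vehicle for the first three hours or so, and you wait about six to see dehydration. A little water might leave unnoticed before then, but you couldn't pin a two-hour ATP change on it.

So write this down: collect at six and twenty-four hours, with a DMSO partner each time, and watch for the curve moving to lower tonicity. And whenever you measure metabolism, measure hydration. A shift tomorrow doesn't tell you the state of the cells you extracted today.

Next, show that your reagent and assay work. Wash fresh cells and suspend them at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. Add 1 µM Yoda1 or DMSO at 37 °C. In that saline, thirty minutes gives you a shift. Remember, it doesn't reveal how much drug your cultured cells see.

Then confirm that a late shift really reflects water. Weigh the pellets, dry them overnight at 80 °C, weigh them again, and measure the ions by flame spectroscopy. You're looking for water content to drop as the curves move, with more potassium leaving than sodium entering.

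Could you just add calcium and finish by lunch? Perhaps, but blaming RPMI's low calcium is only a guess. Test it by sharing your usual cells, at working haematocrit, among medium, medium topped up to 2 mM calcium, and saline. Give 1 µM Yoda1 or vehicle, and read fragility at thirty minutes. If ordinary medium shifts, sample early. If medium needs the top-up, supplement it or sample late. If only saline or your positive control shifts, stay late. If they all fail, examine your drug and assay.

Until that test says otherwise, put six and twenty-four hours on your schedule, and pair every metabolic sample with a fragility curve.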